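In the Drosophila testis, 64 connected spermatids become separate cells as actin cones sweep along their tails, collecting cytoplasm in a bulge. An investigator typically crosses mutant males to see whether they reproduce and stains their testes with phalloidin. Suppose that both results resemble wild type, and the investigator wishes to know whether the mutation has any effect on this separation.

Cysts succeed or fail individually, even within one testis. Let f be the fraction that fail. Offspring require only that the remaining 1 − f supply enough sperm, so fertility establishes little beyond f < 1. Cones and bulges can advance without completing separation, so staining need not narrow that range. Both observations are compatible with f near one half, although the evidence is too limited to say how often this occurs.

It follows that phalloidin can flag defects, while every line that passes needs its finished cells inspected. Resolving their membranes requires transmission electron microscopy, using testis cross-sections from two- to four-day-old mutants and matched controls.

Shared cytoplasm in a section has two sources, failure and immaturity. To isolate failure, select central cysts with differentiated mitochondrial derivatives and an electron-dense major derivative. Since darkening precedes individualization, some unfinished cysts will qualify, and controls measure that background.

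Success also has two components, so it needs two scores. Enclosure means that each of the 64 spermatids has a membrane around one axoneme and its derivatives. Clearance means that no large cytoplasmic fingers remain, which enclosure does not guarantee. Active effector caspase lingering behind the bulge corroborates poor clearance if the mutant stains at all.

For each male and each score, divide defective cysts by mature cysts examined, counting each once. Normality requires both fractions to match controls within a margin fixed in advance.

The chance of seeing no failures in n independent cysts is (1 − f)^n. Setting this to 0.05 gives an upper bound of f ≈ 3/n, so 30 clean cysts still allow about 10%. Clustering weakens the bound, hence the need for several males.

Finally, earlier faults can produce the same endpoint. Check mitochondrial differentiation and axonemal tubulin polyglycylation, because abnormalities there leave a direct role unproven.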